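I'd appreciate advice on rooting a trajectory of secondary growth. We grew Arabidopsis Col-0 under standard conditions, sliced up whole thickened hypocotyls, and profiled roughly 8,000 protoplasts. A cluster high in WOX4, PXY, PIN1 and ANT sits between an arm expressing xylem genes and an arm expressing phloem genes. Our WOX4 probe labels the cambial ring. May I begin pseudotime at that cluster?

Yes, begin there. Those markers can mislead in debarked woody stems, where initials are mostly lost and differentiating ray cells can pass for the origin. Normally grown Arabidopsis has no rays, so that confusion does not arise, and you need no microdissected references to exclude it.

Set the cluster as your root and fit xylem and phloem branches. Experience with these markers differs among labs, so make the routine check that meristem genes fall and secondary-wall genes rise toward mature xylem. As usual, describe the resulting order as inferred.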